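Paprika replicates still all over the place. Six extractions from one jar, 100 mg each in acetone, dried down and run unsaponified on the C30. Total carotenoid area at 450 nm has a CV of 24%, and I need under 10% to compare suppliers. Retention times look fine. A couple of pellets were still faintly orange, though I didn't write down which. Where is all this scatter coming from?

Incomplete extraction is my best bet, since orange pellets still hold pigment. Wet each 100 mg with 200 µL water for ten minutes, then sonicate with 2 mL portions of acetone containing 0.1% BHT until pellet and extract are colorless. If you kept the pellets, re-extract all six. The lowest replicates should yield the most.

Next is the dry-down, because paprika esters redissolve poorly in methanol. Dissolve in MTBE first, or skip drying, make the pooled acetone up to 25 mL and inject 5 to 10 µL.

Also inject one extract five times. A CV above about 2% with no trend points to injection or integration. If areas fall steadily in a chilled autosampler, diesters may be coming out of solution, so warm, mix and retry with the tray at 20 °C. If the injections agree and fresh replicates still scatter, mix the whole jar, grind a few grams finer and scale up to 500 mg.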